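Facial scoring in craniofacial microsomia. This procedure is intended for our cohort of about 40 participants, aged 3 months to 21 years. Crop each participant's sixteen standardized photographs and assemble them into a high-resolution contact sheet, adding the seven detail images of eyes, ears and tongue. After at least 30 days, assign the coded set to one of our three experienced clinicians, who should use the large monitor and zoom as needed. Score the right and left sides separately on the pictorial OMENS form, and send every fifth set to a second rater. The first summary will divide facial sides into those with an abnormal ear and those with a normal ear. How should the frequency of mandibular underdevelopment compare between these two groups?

Mandibular underdevelopment should be clearly more frequent on sides with an abnormal ear than on sides with a normal ear.

The external ear and mandible develop from neighbouring tissues of the first and second pharyngeal arches, and the disturbance in craniofacial microsomia commonly affects both on the same side. Many participants are affected mainly or entirely on one side, so the normal-ear group will consist largely of their less affected sides. The association will be incomplete, because microtia can accompany a normal jaw and a small jaw can accompany a normal ear.

Raters see the ear while scoring the jaw, which could encourage them to call a borderline mandible abnormal. For this to produce the whole difference, most jaw findings would have to be borderline. Moderate and severe hypoplasia, however, visibly shortens the lower face and deviates the chin, and experienced clinicians have several views and pictorial standards to judge it against. Expectation might shift a few mild scores, but it is unlikely to account for the pattern. Subtle hypoplasia hidden by an infant's cheek fat will be missed in both groups.

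Report the number and percentage of sides with a mandible score above M0 in each group, and list unratable sides separately. The roughly 80 sides come from about 40 people, so calculate confidence intervals with a method that accounts for pairing. Expect a clear direction, with only a rough estimate of its size.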